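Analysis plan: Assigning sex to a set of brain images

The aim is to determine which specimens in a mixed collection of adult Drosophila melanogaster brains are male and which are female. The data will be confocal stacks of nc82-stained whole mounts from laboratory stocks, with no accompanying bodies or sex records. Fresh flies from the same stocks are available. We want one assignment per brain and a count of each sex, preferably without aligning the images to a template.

Rationale. Sex will be assigned by eye from four protocerebral regions that are visibly larger in males. Informed observers reach essentially 100% accuracy on unregistered stacks of this kind. Reading only glomeruli or conventional compartments would omit the arch, ring and lateral junction, which give a stronger statistical signal of male enlargement than DA1. We choose them for that reason, as no direct comparison of accuracy with glomerular sexing exists.

Eligibility. We will include undamaged, evenly stained brains from stocks with normal sex determination. Genotypes with altered transformer or fruitless will be referred for marker scoring or genotyping, because their females can have male-looking brains.

Training. Scorers will page through male and female reference stacks together, keeping the anatomical depth matched. They should expect the male-enlarged regions, taken as a whole, to be roughly 40% larger in males.

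Scoring. Every brain will be read in the following order.

1. Locate the mushroom body peduncle and assess the ring surrounding it.
2. Assess the arch, which crosses the dorsal protocerebrum above the central complex.
3. Assess the junction, where arch and ring meet laterally.
4. Assess the pars intercerebralis at the dorsal midline.
5. View DA1 as supporting evidence.
6. Assign male or female from the overall pattern, giving most attention to the first three regions and never relying on one alone.

Verification. Where the scorer, stock or preparation is new, about 20 fresh flies of each sex will be identified by external anatomy, then stained and imaged identically. A colleague will code these stacks for blind scoring. This exercise measures only whether the procedure works in our laboratory.

Decision. If errors are more than occasional, we will hold the collection and keep fresh specimens separated and labelled while examining landmarks, damage and staining. If all or nearly all calls are correct, we will score the collection and report the numbers of male, female and excluded brains.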